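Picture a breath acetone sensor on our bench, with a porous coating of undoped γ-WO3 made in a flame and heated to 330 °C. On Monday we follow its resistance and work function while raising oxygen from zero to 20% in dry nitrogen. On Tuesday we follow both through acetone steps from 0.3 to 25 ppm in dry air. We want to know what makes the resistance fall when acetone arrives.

These readings arise differently. Resistance responds to band bending, while work function also registers dipoles. On this coating, oxygen may stick as molecules and shift those dipoles, so Monday's curve can turn back on itself. That explanation remains unproven. Ask whether both readings rise reversibly and whether ln R is straight against φ. If either answer is no, Monday calibrates nothing.

Tuesday, with oxygen steady, can still deliver a line, and its slope becomes our better guide. Fit ln(R/R_air) = Δφ/(mkT). When m is roughly one, depletion is a reasonable reading, though dipoles may still contribute.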